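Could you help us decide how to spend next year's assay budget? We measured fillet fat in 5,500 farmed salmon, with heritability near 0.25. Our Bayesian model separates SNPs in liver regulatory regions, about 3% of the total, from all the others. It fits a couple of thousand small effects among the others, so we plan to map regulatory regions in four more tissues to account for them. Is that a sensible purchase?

Hold the order until you know what a complete liver annotation would produce. Models like BayesRC can shift hundreds or thousands of tiny effects onto linked, non-causal SNPs in the larger class.

Simulate fillet fat on your 5,500 genotypes at heritability 0.25, keeping your classes. Put all causal variants in liver regions, then progressively more elsewhere, and refit replicates. Compare counts by class and component with yours.

If liver-only simulations match, these counts cannot justify the purchase, though other tissues may still matter. If matching requires outside causes, wider mapping has support.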